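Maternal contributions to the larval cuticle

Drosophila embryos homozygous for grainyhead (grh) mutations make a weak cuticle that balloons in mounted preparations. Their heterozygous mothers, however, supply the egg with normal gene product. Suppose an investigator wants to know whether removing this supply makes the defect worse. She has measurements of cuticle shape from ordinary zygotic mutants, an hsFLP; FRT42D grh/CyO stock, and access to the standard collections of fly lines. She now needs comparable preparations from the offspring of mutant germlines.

Although ovoD selection normally provides such offspring, the common 2R ovoD chromosome is lethal in combination with grh. Disruption of grh by the transgene is the inferred cause. An unheated cross between balanced stocks reveals the problem, as non-balancer adults, normally a third of the total, are essentially absent.

The investigator should cross her virgins to FRT42D ubi-GFP males and expose the larvae to 37°C for one to two hours on two successive days. She then mates grh/GFP daughters to GFP-free males. Eggs from heterozygous germlines all fluoresce, so she picks out the scarce dark ones while they are young and ages them for cuticle preparation. Unheated mothers, whose eggs should essentially all fluoresce, control for sorting errors.

Wild-type fathers reveal the effect of maternal loss, whereas heterozygous fathers leave half the selected embryos without zygotic function too. A ftz-lacZ balancer cannot be assumed to distinguish these halves, because its expression may fail without maternal grh. Unless a marker has been validated in this background, the cuticles should be reported as a mixed population.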